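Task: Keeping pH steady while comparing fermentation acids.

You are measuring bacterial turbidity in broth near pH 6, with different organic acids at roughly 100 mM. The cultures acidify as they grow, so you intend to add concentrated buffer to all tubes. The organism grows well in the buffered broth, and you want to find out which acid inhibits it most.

Test the buffer together with each acid first. Even when harmless alone, it can sharply increase inhibition or reverse an apparent benefit. Prepare every acid and an acid-free control with 0, 10 and 50 mM buffer, plus your intended concentration. At each level, divide blank-corrected turbidity by that level's control. Shifting ratios suggest an interaction, although pH drift can also shift them, so measure final pH. Keep the lowest concentration that holds pH within about 0.3 units, and confirm that adjacent levels agree. Evidence is too sparse to guarantee any concentration.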